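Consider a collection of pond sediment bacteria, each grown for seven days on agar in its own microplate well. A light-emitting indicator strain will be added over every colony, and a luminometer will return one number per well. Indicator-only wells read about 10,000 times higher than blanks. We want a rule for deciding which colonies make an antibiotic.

Write the reading as L = B + fS, where B is background, S is uninhibited light and f is the fraction remaining. In an agar overlay, poorly diffusing antibiotics spare cells at the wall. If this rim leaves f = 0.01, then L ≈ 100B, hiding the producer. Therefore, add the indicator in broth, where the antibiotic can reach cells throughout the well.

Competition also lowers f, but seldom to zero. Therefore, read at 24–48 hours and require L ≈ B, accepting only wells where L ≤ blank mean + 4 × blank standard deviation.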